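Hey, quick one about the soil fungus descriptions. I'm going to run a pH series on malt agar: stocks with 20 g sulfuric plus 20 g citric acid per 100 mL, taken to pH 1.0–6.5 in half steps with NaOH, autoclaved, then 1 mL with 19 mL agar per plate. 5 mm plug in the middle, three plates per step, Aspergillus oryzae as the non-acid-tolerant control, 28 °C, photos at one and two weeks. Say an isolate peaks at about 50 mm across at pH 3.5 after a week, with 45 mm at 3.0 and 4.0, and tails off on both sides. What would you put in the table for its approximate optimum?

The pH is set in the stocks, so the main question is whether it survives twentyfold dilution into malt agar. Each stock contains roughly 2 M sulfate and 1 M citrate, leaving about 100 mM and 50 mM in the plate, or somewhat less if the NaOH adds volume. Citrate buffers well around pH 3–4, and at that concentration it should outweigh the weak buffering of malt extract. Diluting such a salty stock will probably raise the pH by roughly a few tenths of a unit. That matters for an exact value, but little for a broad optimum measured in half steps. A surface reading on a spare plate would establish the offset.

The fungus could also alter the pH as it grows. However, diameter reflects extension at the margin into fresh, buffered agar, so changes beneath the older mycelium are unlikely to move the one-week peak much. That reading is preferable to the two-week one, when the fastest colonies may have reached the edge of a standard plate.

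Acid hydrolysis could soften the agar, but autoclaving the stocks separately avoids most of it, provided they are mixed with cooled agar and poured promptly. Any softening would mainly affect the lowest pH steps, well away from this peak.

The table entry should be an approximate optimum of pH 3.5, with a colony diameter of about 50 mm after seven days at 28 °C. A note can add that growth was at least 90% of the maximum from pH 3.0 to 4.0, and that the pH values refer to the buffer stocks.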